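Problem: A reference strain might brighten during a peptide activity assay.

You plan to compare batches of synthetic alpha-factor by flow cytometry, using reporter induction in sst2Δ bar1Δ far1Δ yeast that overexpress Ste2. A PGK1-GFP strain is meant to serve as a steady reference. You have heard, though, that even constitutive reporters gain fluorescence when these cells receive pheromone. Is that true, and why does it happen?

Yes. Constitutive GFP can climb as much as fourfold in five hours, inflating apparent induction. The gain increases with dose and requires Ste12. The leading explanation is that cells hold more protein as they enlarge and shmoo, although slower dilution or generally higher expression could be responsible.

Measure the reference with every batch and dose, subtracting autofluorescence from similarly treated cells. When it rises, try computing fold changes from each cell's fluorescence divided by side scatter. Use those values to compare promoter induction only if the reference returns to about one.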